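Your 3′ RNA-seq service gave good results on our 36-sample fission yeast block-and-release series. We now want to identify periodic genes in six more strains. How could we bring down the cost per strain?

The biggest saving is likely to come from fewer libraries per strain. I'd start with 12 to 16 evenly spaced samples across two cycles, about every 20 to 25 minutes for a 150-minute cycle. That means 72 to 96 libraries rather than 216. Keep both cycles, because the repeat peak separates periodic genes from release responses.

Test this first on your existing series by dropping time points and downsampling to one, two and five million reads per sample, then checking how many periodic genes and peak times you recover. Strong oscillators should survive, while weak ones will go first.

Submit all six strains together, and ask for a quote that separates extraction, library preparation and sequencing. Preparation often dominates at low depth, so ask about full-plate pricing and whether an early pooling method such as BRB-seq is available. Extracting the RNA yourself may also help.

Check the septation index before submitting, so that you only pay for well-synchronized series and can adjust the spacing for slower strains. Collect extra time points and a second culture, and freeze the pellets to sequence where results are ambiguous or a strain difference needs replication.

If you only need to know whether known genes still oscillate, RT-qPCR on a handful may be cheaper, though it won't discover new ones.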